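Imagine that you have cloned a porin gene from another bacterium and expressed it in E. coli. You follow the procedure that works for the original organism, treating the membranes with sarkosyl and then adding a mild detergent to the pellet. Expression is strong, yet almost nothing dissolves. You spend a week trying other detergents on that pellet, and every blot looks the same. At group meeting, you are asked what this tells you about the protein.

The quick answer, that it was expressed misfolded, blames the cells for something your preparation may have caused. Sarkosyl can strand a recombinant porin in the pellet, beyond the reach of a detergent that would have extracted it beforehand. All your tests inherited that step, and success in the original organism does not clear it of suspicion.

So start again with two small portions of total membranes, and give only one the sarkosyl treatment. Extract samples of each overnight in the cold with 5% Elugent or 1% SB3-14. Spin for an hour at 100,000 × g, then blot equivalent amounts of everything, even the wash.

If the untreated portion performs better, drop the pretreatment and let chromatography remove the inner membrane proteins. Think ahead when choosing the detergent, and try a small digest, because SB3-14 can shut down TEV protease. Judge folding after purification, by gel filtration and by comparing boiled with unheated samples.

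This caution has a small evidence base. Plenty of porins come through sarkosyl well, and your own blot should decide.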